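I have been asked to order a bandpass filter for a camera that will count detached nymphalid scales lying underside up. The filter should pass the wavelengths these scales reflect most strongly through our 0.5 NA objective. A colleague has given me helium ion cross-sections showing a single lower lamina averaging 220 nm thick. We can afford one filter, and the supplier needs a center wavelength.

Most people would put the thickness into λ = 2nd·cosθ/(m + ½) and order whatever comes out. With index n = 1.56, d = 220 nm and m = 1, that gives 458 nm, or 446 nm after averaging the internal angle θ over our illumination cone.

A narrow filter there could miss the peak. Measured lamina peaks and troughs tend to fall 40–80 nm redward of this calculation, as though the film were 20–25 nm thicker. My working prediction is therefore about 485–525 nm. Refining the micrographs would not close the gap, because a 5° tilt hides only about 1 nm and subtracting the metal coating makes matters worse.

The cause is unknown and other labs' results are mixed, so I should check before spending the money. I will pair sections with underside spectra at several thicknesses, fit one wavelength offset, and test it on specimens left out of the fit. Then I will order a filter centered at 446 nm plus that offset.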